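An infection researcher would naturally assume that an injected antibiotic reaches a piece of catheter under a mouse's skin. Yet tissue plugs the tube, and bacteria inside can survive a drug that works when the tube is split lengthwise. The plug probably keeps the drug out.

A botanist might likewise expect a sprayed hormone to reach the whole flower. But the active form of jasmonate can fail to restore fertility to plants that lack it, possibly because it never gets inside the closed buds. In both cases, a working agent looks useless when its arrival is taken for granted.

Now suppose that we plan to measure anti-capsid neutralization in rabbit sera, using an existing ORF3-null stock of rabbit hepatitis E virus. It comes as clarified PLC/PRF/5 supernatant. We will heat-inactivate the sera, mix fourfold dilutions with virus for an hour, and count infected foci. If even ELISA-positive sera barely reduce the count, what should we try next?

Before reaching for more serum, notice that we too are assuming contact. A covered target looks resistant however good the agent is. Our antibody corresponds to the drug or hormone, our capsid to the bacteria or anthers, and a host membrane could be our plug or bud. We would then record good sera as negative.

You may object that ORF3 drives envelopment, and we have no ORF3. But with genotype 3c, PLC/PRF/5 cells release the null mutant at nearly wild-type RNA levels, still wrapped and shielded. For the rabbit strain this is a suspicion, so let us test it.

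Treat an aliquot as you would wild type, with 1% sodium deoxycholate for 2 hours at 37°C, followed by 50 kDa ultrafiltration. Check that identically processed medium spares the cells, and titrate again. Then run known positive and negative sera against equal infectious doses of treated and mock-treated virus. If dose-dependent neutralization appears only after detergent, strip the stock for every test.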